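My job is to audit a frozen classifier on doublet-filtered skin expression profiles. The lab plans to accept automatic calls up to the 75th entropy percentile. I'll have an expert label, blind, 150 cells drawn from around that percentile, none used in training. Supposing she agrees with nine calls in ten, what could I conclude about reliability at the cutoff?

Spending labels on one band of middling uncertainty makes me pause. As a way of choosing training cells it loses to random sampling, probably by withholding both the hardest examples and a broad selection. For training, I would remove artifacts separately and take the most uncertain cells.

But that harm requires a model to learn from the chosen labels, and this one is frozen. My labels only measure it, and the band is exactly the population I'm asking about.

I'll sample as planned. I could conclude that agreement with the expert near the cutoff is about 90%, and I'd report it for that band with a binomial confidence interval.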